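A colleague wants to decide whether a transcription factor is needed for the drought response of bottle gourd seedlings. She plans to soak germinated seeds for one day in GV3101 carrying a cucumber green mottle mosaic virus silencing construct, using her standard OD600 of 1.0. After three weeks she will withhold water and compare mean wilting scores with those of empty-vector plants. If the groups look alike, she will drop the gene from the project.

An OD600 of 1.0 is an injection density, and here it is being used on soaking seeds. Under these conditions it bleaches only about a quarter of seedlings given a phytoene desaturase marker, whereas 0.4 bleaches roughly nine tenths. Her treated group would probably be mostly unsilenced, so similar wilting scores could make her discard a gene that matters. She should soak every group at 0.4, run the bleaching marker alongside, and confirm that the target transcript has fallen before reading anything into a negative drought result.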